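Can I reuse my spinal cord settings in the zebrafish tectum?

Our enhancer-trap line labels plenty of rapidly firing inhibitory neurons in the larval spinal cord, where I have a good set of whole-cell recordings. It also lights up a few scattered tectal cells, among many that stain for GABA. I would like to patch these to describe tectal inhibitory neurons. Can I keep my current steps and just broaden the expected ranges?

Find out what those cells are first. Sparse expression in a new region can mark a different neuron type, which broader ranges will not fix. The mouse G42 line illustrates this: its neocortical cells are fast-spiking, while its scattered piriform cells adapt and have roughly seven times the resistance. Whether your line switches is an open question, since sparse labeling sometimes preserves the usual physiology.

Compare your cells' numbers and positions with the GABA stain, and check that they are themselves GABA-positive. Measure resistance with a tiny pulse, then divide the voltage change you want by it. For example, 5 mV at 2 GΩ requires only 2.5 pA.

Record labeled spinal cells under matching conditions to check your technique, and tectal cells from a broad inhibitory reporter as the local reference. Convert resistance, time constant, rheobase, spike width, peak rate, adaptation, sag and interval variability to z-scores, and cluster by Ward's method. If your line's cells group on their own, describe them as a distinct population and use the broad reporter for general claims.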